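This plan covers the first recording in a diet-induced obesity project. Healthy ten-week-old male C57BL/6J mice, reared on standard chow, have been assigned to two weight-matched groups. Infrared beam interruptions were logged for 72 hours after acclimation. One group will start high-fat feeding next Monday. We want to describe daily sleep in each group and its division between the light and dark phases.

We will estimate sleep with the standard inactivity rule. That rule becomes unreliable for group comparisons once mice are obese, when it can miss their additional sleep, or after a diet change, when sleep and movement can diverge. These recordings precede high-fat feeding, so every animal is lean and on its usual food, and the rule is suitable.

After excluding sensor faults and husbandry visits, we will score each interval of at least 40 seconds without an interruption as sleep. We will sum these intervals for each mouse by light phase and in two-hour bins, then average over the three days. We will report group means and standard deviations, with the mouse as the unit of analysis, and plot the daily profiles. The outcome will be labeled as sleep estimated from inactivity, with no claims about sleep stages.

No EEG is required for this baseline description. Any sleep comparison after the diets diverge will have a separate plan based on EEG/EMG.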